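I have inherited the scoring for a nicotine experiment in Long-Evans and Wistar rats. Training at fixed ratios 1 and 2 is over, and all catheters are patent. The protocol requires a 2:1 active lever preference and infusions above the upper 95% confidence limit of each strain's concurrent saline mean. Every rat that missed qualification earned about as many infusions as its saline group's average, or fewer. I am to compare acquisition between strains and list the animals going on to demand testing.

Before I remove anyone, could this rule be discarding rats for which nicotine is reinforcing? That happens when an animal takes substantial drug while pressing both levers, perhaps because cheap infusions require no accuracy. Such a rat should enter escalation and count as a late acquirer if it reaches 2:1 there. Otherwise the strain that discriminates later looks worse than it is.

My failures, though, all sit at or below saline intake. None is a heavy taker held back only by lever preference. The benchmark also comes from our own controls, so I am not calling their intake low on the strength of somebody else's cutoff. Reassessing them at higher ratios would add little.

I will follow the protocol as written. From the third session I will score both criteria over rolling three-session windows, label the failures non-acquirers, and advance the qualifiers. Then I will compare the strains' proportions after each training ratio and attach a table showing which criteria each remaining rat missed.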